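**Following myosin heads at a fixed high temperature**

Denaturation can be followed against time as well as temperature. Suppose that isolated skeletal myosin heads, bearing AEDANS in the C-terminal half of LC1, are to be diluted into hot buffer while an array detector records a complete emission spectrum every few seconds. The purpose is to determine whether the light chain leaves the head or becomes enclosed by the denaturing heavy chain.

Record the spectrum of the free labelled light chain before interpreting any trace. The customary rule assigns a blue shift to burial and a red shift to dissociation, but this light chain emits about 5 nm further to the blue when free than when bound. Heated heads shift blue, and either process could be responsible.

1. Remove unreacted dye from both preparations, for example by gel filtration. Leftover dye can make a sample look redder and conceal the difference.
2. Collect repeat spectra of free LC1 and unheated heads, using the same label site, buffer and temperature.
3. Dilute free LC1 alone into the hot buffer and follow it for as long as the heads will be followed.
4. Compare these spectra with those of the unheated heads. If the free chain is the same or redder throughout, release alone cannot produce the blue shift, and burial or aggregation should be investigated. If it is ever bluer, retain both release and burial as candidates.

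This comparison has been applied to myosin heads, although it has not been evaluated against other methods. It establishes only whether release is capable of shifting the emission blue.

Centrifugation does not complete the argument. About half the light chain remains soluble when heated heavy chain is pelleted, but some chains can leave while the dye on others becomes buried. A spin also cannot time release, because the heavy chain must aggregate before it will sediment. Nor does a clear solution exclude burial, which could take place in soluble complexes.

When the free chain is bluer, attribute the shift to release only if an independent measurement shows release following the same time course and accounting for the amplitude. Without that evidence, report a heat-induced change in the label's surroundings and name both possible causes.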